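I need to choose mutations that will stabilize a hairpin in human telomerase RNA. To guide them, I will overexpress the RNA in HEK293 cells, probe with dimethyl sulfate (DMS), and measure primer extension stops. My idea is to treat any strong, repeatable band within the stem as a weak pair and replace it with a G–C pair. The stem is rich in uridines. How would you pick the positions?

Pick them from A and C reactivity first. Repeatable uridine stops in this system can coincide with pseudouridines, so your rule could remove a modified base while fixing a weakness that isn't there. Labs get differing results on this, so check your hairpin.

Run primer extension on DMS-free cellular RNA with and without the carbodiimide CMCT, after alkaline stripping, alongside a CMCT-treated unmodified transcript. A stop found only in treated cellular RNA indicates probable pseudouridine.

Keep reactive uridines in your profile as possible pseudouridines, and postpone mutating them until they are mapped.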